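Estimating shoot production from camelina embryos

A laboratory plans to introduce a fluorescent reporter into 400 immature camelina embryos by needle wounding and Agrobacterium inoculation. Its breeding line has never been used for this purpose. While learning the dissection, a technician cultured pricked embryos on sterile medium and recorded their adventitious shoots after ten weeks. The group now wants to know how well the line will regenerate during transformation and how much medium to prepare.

The estimate should come from embryos that have been both wounded and inoculated. Because infection depresses regeneration in many tissues, it is natural to regard sterile cultures as the best case. Immature camelina embryos can behave otherwise. Inoculation has little effect on intact embryos, yet it can more than double the shoots from pricked ones. Testing the two factors separately conceals this interaction.

1. Excise embryos 12–14 days after pollination, at the mid-walking-stick stage (1.2–1.6 mm), and pre-culture them for three days.
2. Allocate at least three dishes of 20 to each of five treatments: none, pricking, inoculation, pricking with inoculation, and pricking with mock inoculation. The fourth is the most important.
3. For wounded groups, pierce the hypocotyl three to five times with a 0.3 mm needle just before inoculation.
4. Immerse the inoculated groups in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, and blot. Omit only the bacteria for the mock.
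5. Co-cultivate in darkness at 21°C for 48 hours.
6. Allow four weeks on shoot initiation medium, two on elongation medium, and four on rooting medium. All groups receive 150 mg/L Timentin and no hygromycin.
7. Divide each dish's adventitious shoots by its starting embryos. With dishes as replicates, check whether inoculation adds more shoots after pricking than without it.

Expected production without selection is 400 times the combined treatment's yield. A provisional allowance of three shoots per embryo means supplies for 1,200 shoots, to be revised during elongation before rooting medium is poured. Recovery under selection requires its own estimate.

The stimulation has only preliminary support and might arise from the accompanying media or handling. It must be measured again for each genotype, strain, explant, or species, since inoculation may reduce regeneration there.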